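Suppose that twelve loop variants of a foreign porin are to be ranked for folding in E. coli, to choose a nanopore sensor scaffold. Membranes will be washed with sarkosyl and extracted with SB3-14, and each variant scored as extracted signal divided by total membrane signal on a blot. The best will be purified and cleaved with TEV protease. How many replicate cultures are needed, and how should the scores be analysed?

Unequal expression is the familiar concern, but each score is already divided by its own total. More troublesome is that a property of the starting material is being inferred after a pretreatment. Any change caused by that treatment enters the score, and replication cannot average it away.

Sarkosyl can make a recombinant porin insoluble in SB3-14 that would extract it from untreated membranes. The evidence covers one porin and the cause is unknown. If these variants behave similarly, well-folded ones will score low and be discarded.

Validate the score before fixing the replicate number. Extract the parent and a few variants in 1% SB3-14 or 5% Elugent, with and without sarkosyl, and blot equivalent amounts of all fractions. If pretreatment lowers recovery, screen total membranes directly, starting with three independent cultures to estimate the scatter. Report the scores as extractability, and confirm folding on purified candidates. Test cleavage before adopting a detergent, because SB3-14 can inactivate TEV, whereas Elugent can permit it.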